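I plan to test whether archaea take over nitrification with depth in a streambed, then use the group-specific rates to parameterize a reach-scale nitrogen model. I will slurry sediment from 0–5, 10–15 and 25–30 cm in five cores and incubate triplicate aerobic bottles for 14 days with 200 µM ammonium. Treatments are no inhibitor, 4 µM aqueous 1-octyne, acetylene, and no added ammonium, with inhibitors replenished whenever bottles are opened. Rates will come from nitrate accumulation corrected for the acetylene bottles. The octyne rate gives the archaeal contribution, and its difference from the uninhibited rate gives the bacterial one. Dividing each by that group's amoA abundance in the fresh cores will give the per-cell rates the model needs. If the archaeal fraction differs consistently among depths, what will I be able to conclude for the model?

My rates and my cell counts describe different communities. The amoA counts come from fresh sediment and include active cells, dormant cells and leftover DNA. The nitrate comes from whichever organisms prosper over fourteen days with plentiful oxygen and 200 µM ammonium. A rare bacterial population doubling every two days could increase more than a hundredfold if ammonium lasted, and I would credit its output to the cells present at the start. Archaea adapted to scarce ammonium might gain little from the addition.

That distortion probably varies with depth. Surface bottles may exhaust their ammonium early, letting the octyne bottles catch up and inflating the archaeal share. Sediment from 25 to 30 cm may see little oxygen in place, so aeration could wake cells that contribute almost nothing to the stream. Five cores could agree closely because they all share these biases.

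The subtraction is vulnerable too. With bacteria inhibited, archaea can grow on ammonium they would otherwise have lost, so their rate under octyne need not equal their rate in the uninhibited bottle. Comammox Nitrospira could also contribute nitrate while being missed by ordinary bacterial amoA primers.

More basic still, what shows that octyne stops the bacteria in these sediments? Replenishing restores what I add, but sorption could limit what reaches the cells, and communities may differ in sensitivity. Acetylene cannot answer for a different inhibitor. If archaea did nothing while bacteria kept a tenth of their activity at one depth and half at another, I would report a fivefold change in archaeal share, reproducible in every core.

I will therefore measure amoA for each group, including comammox, at the start and end of every treatment at each depth. Bacterial growth alongside nitrate production under octyne, absent under acetylene, would indicate escape. Where that happens, I will fit nitrate time courses and gene counts together, estimating the remaining bacterial activity separately for each sediment. Fitting growth and ammonium depletion also avoids crediting everything to the starting cells.

Until inhibition is verified, a consistent trend describes only octyne-resistant nitrification, an upper bound on archaeal potential in aerated slurry. The model will get no group-specific rates from the subtraction alone.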